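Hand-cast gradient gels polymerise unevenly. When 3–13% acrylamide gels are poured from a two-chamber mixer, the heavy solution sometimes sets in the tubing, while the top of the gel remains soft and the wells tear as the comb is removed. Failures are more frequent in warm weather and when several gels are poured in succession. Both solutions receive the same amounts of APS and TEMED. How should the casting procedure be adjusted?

Give the two solutions different catalyst levels, with less in the heavy and more in the light. Concentrated acrylamide sets quickly, especially when warm, whereas 3% sets slowly and is particularly vulnerable to oxygen inhibition.

1. Per 10 mL, start with 20 µL of fresh 10% APS and 2 µL of TEMED for the heavy solution, and 60 µL and 6 µL for the light. Test small capped aliquots, adjusting until the heavy stays liquid for at least twice your pouring time.
2. Degas the light solution for ten minutes, then chill both. Include 15 to 20% glycerol in the heavy to stabilise the gradient.
3. Add catalysts to one gel's worth immediately before pouring, and finish within about five minutes.
4. Flush the mixer and tubing with cold water straight after each gel, since polymerising residue blocks the next pour.
5. Overlay with water-saturated isobutanol, leave for an hour at room temperature, and rinse well.
6. Cast a separate 3.5% stacker with 100 µL of APS and 10 µL of TEMED per 10 mL. Allow an hour, then ease the comb out under buffer.

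If the wells still tear, use a 4% stacker and a 4 to 13% gradient, unless your largest complexes need the bigger pores. For regular batches, a multicasting chamber avoids successive pours altogether.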